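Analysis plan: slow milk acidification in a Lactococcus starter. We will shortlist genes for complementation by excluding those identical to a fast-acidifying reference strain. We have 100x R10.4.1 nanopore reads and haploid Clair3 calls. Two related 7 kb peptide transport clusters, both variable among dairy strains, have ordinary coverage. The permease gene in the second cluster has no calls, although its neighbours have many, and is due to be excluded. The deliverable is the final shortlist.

Keep the permease as unresolved until reads anchored in unique flanks, or a spanning assembly, give each cluster its own consensus. In long, variant-dense repeats, reads can map to the wrong copy and dilute real SNPs. Clair3 and most other callers may then stay silent while depth remains normal. Inspect allele fractions in both clusters for mixtures above single-copy noise, and confirm that anchoring removes them. Also run Medaka with the matching basecaller model, checking its calls against each consensus because evidence for its advantage is thin. Exclude the permease only if its own consensus matches the reference.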